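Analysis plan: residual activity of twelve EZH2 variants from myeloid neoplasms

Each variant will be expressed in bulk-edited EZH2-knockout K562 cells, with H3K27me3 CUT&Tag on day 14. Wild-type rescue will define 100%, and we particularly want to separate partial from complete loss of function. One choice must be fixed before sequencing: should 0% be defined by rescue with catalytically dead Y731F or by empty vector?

Y731F will define 0%. In this assay, empty-vector cells retain more H3K27me3 than Y731F cells, so subtracting their signal can make partial loss look complete and push inactive variants below zero.

Both controls will accompany every batch. Variants with normal expression and complex assembly will be scored from normalized signal S as 100 × (S_variant − S_Y731F)/(S_WT − S_Y731F). Should the controls coincide, either gives the same scores. Wherever empty vector is higher, we will retain the Y731F zero and tabulate empty vector on the same scale.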